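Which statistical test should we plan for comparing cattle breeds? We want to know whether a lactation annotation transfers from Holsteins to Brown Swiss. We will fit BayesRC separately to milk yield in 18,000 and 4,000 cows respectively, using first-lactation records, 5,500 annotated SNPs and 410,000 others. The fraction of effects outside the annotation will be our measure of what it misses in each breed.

Best answer: Before choosing a test, notice that you are comparing how two datasets of unequal strength allocate effects between linked, lopsided classes. Poorly resolved effects tend to spill towards whichever class has more alternatives, and the spill needn't be equal in different datasets.

Your Brown Swiss sample is smaller and has its own linkage pattern. It might show a larger outside fraction even with identical causal variants, and a test would then seem to say that the annotation transfers badly.

With nothing missed at all, BayesRC can assign a few hundred or a few thousand mostly tiny effects to the remainder. That variation isn't well understood, so you cannot assume that it cancels between breeds or subtract a fixed amount.

Give each breed its own simulated baseline, using its genotypes, sample size and heritability with your annotation. Start with all causal variants annotated, raise the unannotated fraction in stages, and refit replicates. For each breed, report every true fraction that reproduces its table of counts. Claim a difference in coverage only if no common fraction accounts for both tables.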